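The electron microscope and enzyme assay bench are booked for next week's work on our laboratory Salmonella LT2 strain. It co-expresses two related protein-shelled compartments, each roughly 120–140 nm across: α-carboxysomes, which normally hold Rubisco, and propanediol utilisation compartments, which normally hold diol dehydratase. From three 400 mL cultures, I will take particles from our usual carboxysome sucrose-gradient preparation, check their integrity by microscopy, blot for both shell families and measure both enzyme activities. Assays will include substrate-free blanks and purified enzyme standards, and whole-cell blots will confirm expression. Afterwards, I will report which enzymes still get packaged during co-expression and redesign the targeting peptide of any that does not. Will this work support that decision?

A missing enzyme will be read as a failed targeting peptide, so I need to know what else could make it go missing. Failed expression should show on the whole-cell blots, while blanks and standards cover background and failed reagents. Diol dehydratase could lose activity during handling, but blotting for the enzyme itself would reveal that.

The gradient troubles me more. Similar diameters suggest that both compartments would travel together, yet sedimentation also depends on mass, density and shape, and this preparation is tuned to carboxysomes densely filled with Rubisco. Even normal propanediol compartments might band elsewhere or break in its buffers.

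And would the particles be normal? Both shells are tiled from homologous hexamers and pentamers with conserved edge contacts. In one cytoplasm, these could assemble together into hybrids, incomplete shells or aggregates. A lightly loaded hybrid would sediment more slowly, while a large aggregate could disappear in the clearing spin. An enzyme with a perfectly good targeting peptide would then be absent from the collected band, and redesigning the peptide would fix nothing.

The planned checks would not reliably catch this. Microscopy sees only the particles that survived selection, and finding both shell families on a blot fits either hybrids or two separate populations. Even a positive activity result is ambiguous, because enzyme clusters attached to broken shells can sediment without being enclosed. I think shell mixing is a substantial risk, though I cannot predict which cargo would suffer more.

As it stands, the work will not support the redesign decision. I would keep the booking with two additions. First, blot for both enzymes and both shell families across the whole gradient and the discarded pellets and supernatants, alongside cultures expressing each compartment alone. Second, use double immunogold labelling on cell sections to see which cargo sits within which shell. Redesign a peptide only if its enzyme remains unpackaged while intact shells of its own type are forming.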